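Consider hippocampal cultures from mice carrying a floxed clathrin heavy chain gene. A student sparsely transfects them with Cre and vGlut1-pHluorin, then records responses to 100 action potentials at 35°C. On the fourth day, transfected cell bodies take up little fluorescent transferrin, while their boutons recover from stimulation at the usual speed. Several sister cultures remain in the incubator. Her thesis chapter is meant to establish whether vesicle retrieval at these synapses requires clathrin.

Extend the depletion until measured clathrin loss reaches about 90% or more. It is tempting to stop once transferrin uptake is blocked, but retrieval needs much less clathrin. It can remain nearly normal with a quarter left and collapse at about an eighth. Neither warmth nor stronger stimulation can be counted on to bypass this requirement.

1. Sample daily once loss nears 70%, because a few percentage points can change the outcome.

2. Immunostain at every time point. Calculate residual clathrin as (transfected soma − background)/(untransfected neighbor − background). Choose the endpoint from this ratio, since cultures lose protein at different speeds.

3. Measure transferrin uptake and retrieval at matching times. Depletion can shrink responses to long trains, so normalize each pHluorin trace as (F − baseline)/(peak − baseline). Report the initial decay slope in percent per second, because time constants are unreliable when traces are nearly flat.

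4. Express both readouts as percentages of control, plot them against residual clathrin, and find where each falls. If retrieval never falls, conclude only that it tolerates the depletion achieved. Place conflicting reports on this same axis before proposing different pathways.

5. Verify any block. Wild-type clathrin should rescue it, and other endocytic proteins should be unchanged. External acid should quench the lingering fluorescence, showing that the reporter is still exposed to the bath and has not entered slowly acidifying compartments.

The thresholds rest on somatic staining in one preparation, and other laboratories have obtained mixed results, so check them against your own curves. Deeper depletion also lasts longer, and rescue cannot exclude every indirect effect. Finally, imaging after trains neither resolves ultrafast endocytosis nor identifies the step that fails. A role for clathrin in helping dynamin close the endocytic pore remains an inference at synapses.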